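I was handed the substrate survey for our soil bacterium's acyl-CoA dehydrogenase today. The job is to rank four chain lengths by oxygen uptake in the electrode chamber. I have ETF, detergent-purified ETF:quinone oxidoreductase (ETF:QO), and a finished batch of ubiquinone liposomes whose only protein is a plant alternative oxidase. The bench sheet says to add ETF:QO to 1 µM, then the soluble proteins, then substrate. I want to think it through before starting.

Adding ETF:QO to finished vesicles matters when they must hold a proton gradient. From about 0.5 µM it can impair ATP synthesis, so for that purpose I would reconstitute it alongside bo3 oxidase and ATP synthase before removing detergent. But alternative oxidase pumps no protons, and I am only reading oxygen. A leak costs me nothing, and ETF:QO binds membranes and transfers electrons on its own. I will add it directly as written, record a baseline, and compare the substrate-dependent slopes.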